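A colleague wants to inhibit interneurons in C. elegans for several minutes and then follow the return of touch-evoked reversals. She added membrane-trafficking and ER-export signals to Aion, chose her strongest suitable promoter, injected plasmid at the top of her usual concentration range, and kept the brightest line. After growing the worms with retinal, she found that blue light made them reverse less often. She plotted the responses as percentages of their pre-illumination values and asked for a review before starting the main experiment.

The plot cannot yet validate this line. Trafficking signals can reduce the expression needed, yet the promoter, DNA dose and selection for brightness all pushed it upwards. Excess expression can disturb behaviour before activation. An impaired worm may still respond to light, and setting its starting response to 100% conceals the impairment.

The evidence comes from one fly circuit, and the cause is unknown. Dark conductance, stray light and cellular stress are all candidates. She should measure the effect in worms as follows.

1. Choose expression and trafficking together. Make lines with less opsin DNA, perhaps a quarter as a first guess, keeping total injected DNA constant. Keep several, since arrays vary, and omit translational boosters. The fly equivalent is starting with 5×UAS instead of 20×UAS.

2. Check surface localisation. Mammalian signals, including Kv2.1 soma targeting, cannot be assumed to help in worms.

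3. Above all, test behaviour before activating light. Compare raw reversal frequencies in dark-reared, retinal-fed worms with the parental strain and no-retinal siblings. If they differ, exclude light leaks and lower expression. Increase expression only if this baseline is normal and silencing inadequate.

4. Use little light, since slowly closing channels accumulate in the open state. The fly settings of 460 nm at 0.08 mW/cm² for 30 seconds, with 595 nm at 7 mW/cm² for reset, are starting points. Illuminate the controls too, because worms can sense blue light.

5. Measure duration and reversal in separate animals. The open fraction falls roughly as exp(−t/τ), with τ near 15 minutes, but behaviour may recover on a different schedule.

She should accept a line that matches controls beforehand, responds clearly less throughout the required interval, and recovers after an immediate reset. Some reversals will probably persist during inhibition.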